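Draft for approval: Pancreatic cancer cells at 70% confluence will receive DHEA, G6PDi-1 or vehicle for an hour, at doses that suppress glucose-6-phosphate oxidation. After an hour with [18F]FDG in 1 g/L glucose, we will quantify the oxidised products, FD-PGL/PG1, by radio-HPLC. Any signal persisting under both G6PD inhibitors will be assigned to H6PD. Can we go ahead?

Comments: The subtraction treats a block shown for the physiological substrate as a block for its analogue. Drugs can discriminate between substrates or alter their supply, and two drugs can mislead in the same direction. Here, G6PD's fluorinated products could be booked to H6PD.

Both inhibitors can enlarge this peak and boost uptake, by an uncertain mechanism, even where G6PD knockdown shrinks the peak and H6PD knockdown does little. Published findings are inconsistent, so add these checks first.

1. Test each drug and vehicle in lysates, using FDG-6-phosphate and glucose-6-phosphate separately (30 mM substrate, 0.6 mM NADP+, 340 nm).
2. Deplete G6PD and H6PD in separate cultures, immunoblotting both at about 72 hours.
3. Label as drafted, and multiply peak fractions by uptake per cell.
4. Name an enzyme only when its depletion lowers FD-PGL/PG1, even if the drugs agree with each other.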